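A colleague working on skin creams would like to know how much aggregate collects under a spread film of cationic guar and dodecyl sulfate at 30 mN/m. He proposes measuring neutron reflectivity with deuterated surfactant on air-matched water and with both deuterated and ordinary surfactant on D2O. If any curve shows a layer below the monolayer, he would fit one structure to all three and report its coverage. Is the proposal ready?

Fitted coverage can depend on which isotopic combination is measured. Spread hyperbranched polyethylene imine/dodecyl sulfate films at 40 mN/m show no resolved patches with deuterated surfactant on D2O, yet give around 40% coverage from the other two combinations. That finding need not carry over to guar, but a similar disagreement would make his single number misrepresent at least one curve.

He should follow his shared fit by freeing the coverage for each curve in turn, allowing zero and expecting no particular direction. If sharing does about as well, his number stands. If one release clearly helps, he should retry sharing with other plausible polymer profiles and proton exchange fractions, since extra parameters can mask a poor model. Only if those fail should he try separating that curve, calling any zero "no structures resolved."

An isotope claim would also need repeat films of each composition measured by ellipsometry at equal pressure, with bare-liquid signals subtracted and readings averaged over time, showing a reproducible shift that matches the fitted change. I would approve the proposal with these steps added.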